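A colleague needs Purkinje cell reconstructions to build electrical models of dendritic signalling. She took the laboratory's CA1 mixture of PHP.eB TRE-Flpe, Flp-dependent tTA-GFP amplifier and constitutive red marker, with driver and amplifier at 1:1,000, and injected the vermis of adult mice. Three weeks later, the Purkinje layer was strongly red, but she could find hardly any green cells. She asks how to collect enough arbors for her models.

Most people would inject more animals with the same mixture and collect the rare green cells. That would spend mice on a recipe with about thirty times too little driver. The red signal shows that delivery worked. What probably failed was initiation, in which leaked Flpe recombines an amplifier and sets off tTA feedback. Purkinje cells need much more driver for this than CA1 neurons do.

She should remix at 1:30, calculated as (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume). For matched titres, that means 3 µl amplifier, 1 µl of a tenfold driver dilution and 1 µl of a twofold marker dilution. The value has had limited testing, so replicate injections should also cover 1:10 and 1:100.

The amplifier should remain at 60% throughout. Diluting everything to relieve crowding could extinguish labelling, because activation is nonlinear in copy number.

After another three weeks, she can select the mixture giving isolated, complete arbors near the injection centre. Even a good mixture may offer only one or two per section.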